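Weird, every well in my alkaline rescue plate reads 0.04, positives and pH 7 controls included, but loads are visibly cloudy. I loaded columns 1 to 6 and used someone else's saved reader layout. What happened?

Most likely the saved layout read the wrong wells, such as columns 7 to 12. An absorbance of 0.04 is typical of an empty well or clear medium, and visibly cloudy cultures should read well above that. Check the well addresses in the raw export against the columns you loaded. If the layout does cover only columns 1 to 6, the plate may have gone in rotated by 180 degrees, which also presents the empty half.

The quickest test is to reread the plate with a fresh protocol. Choose endpoint absorbance at 600 nm, the correct plate type and all wells, with blank subtraction and pathlength correction off. Resuspend the cells, remove the lid and line up A1 with the mark on the carrier. If the cloudy wells now read high, save that as your own protocol.

If the original run really did cover your wells, check whether the export shows processed values. Inherited blank positions or a reference wavelength can subtract much of the signal, in which case the raw 600 nm readings may still be in the file. Check the timestamp too, in case you exported the previous user's results. Should a fresh protocol still give 0.04 everywhere, measure a cloudy well on another reader, or diluted in a cuvette. A sensible value there means the first reader needs attention.

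The experiment is probably salvageable if you reread it promptly and note the extra time. If you have to wait, seal and refrigerate the plate, since slower cultures can catch up and shrink the rescue effect, and clear any condensation before reading. For a kinetic run, curves from unread wells are lost, but you can still get the endpoint. Photograph the plate now, and check whether the alkaline empty vector wells are clearer than your positives, because that already tells you whether the selection worked.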